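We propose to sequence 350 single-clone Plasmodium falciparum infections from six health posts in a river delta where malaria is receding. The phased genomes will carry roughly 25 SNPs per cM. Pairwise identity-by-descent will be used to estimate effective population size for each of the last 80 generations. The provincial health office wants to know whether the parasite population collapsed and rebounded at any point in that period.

We will call segments with hmmIBD at a 2 cM minimum and fit IBDNe. The curve alone cannot answer the question, because even smooth simulated declines often dip near generation 20. Segments from ancestors within 1.5 generations cause part of that dip, and their removal greatly reduces it. A 4 cM minimum would retain them.

Since laboratories obtain different results, we will simulate a smooth decline with the delta's sampling, markers and recombination rate, keeping the genealogies. We will fit true and called segments before and after removing true segments younger than 1.5 generations and same-pair calls overlapping them. Improvement will make relatives a candidate explanation. A residual dip confined to calls will suggest calling errors, and one in true segments will suggest estimation or sampling.

Lacking ages for patient segments, we will prune until no pair shares over half its genome, although dips persist after this. If simulations implicate relatives, we will test stricter pruning, an unproven remedy, against the simulated history.

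The office will receive the overall trend, with collapse or rebound asserted only on independent evidence.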